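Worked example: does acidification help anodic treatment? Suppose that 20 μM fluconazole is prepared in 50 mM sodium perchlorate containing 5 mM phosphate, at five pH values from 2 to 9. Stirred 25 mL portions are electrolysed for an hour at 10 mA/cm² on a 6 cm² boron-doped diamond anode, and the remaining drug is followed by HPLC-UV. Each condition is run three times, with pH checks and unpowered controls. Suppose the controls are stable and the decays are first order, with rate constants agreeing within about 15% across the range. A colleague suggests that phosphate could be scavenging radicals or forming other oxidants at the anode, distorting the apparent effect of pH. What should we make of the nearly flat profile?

Boron-doped diamond oxidises water to weakly adsorbed hydroxyl radicals, which react in a very thin layer at the surface. A current of 60 mA supplies far more oxidising capacity than 0.5 μmol of fluconazole needs, so removal tends to be limited by how fast stirring delivers the drug. That gives first-order decay with little dependence on pH.

To distort this by scavenging, phosphate would have to capture a substantial share of the radicals. It is 250 times more abundant than the drug, but reacts roughly ten thousand or more times more slowly over most of this range, so it competes poorly. Some peroxodiphosphate may form, but it is a sluggish oxidant, and dilute phosphate favours little of it. Either effect would also have to cancel a real pH dependence almost exactly at five pH values to produce a flat profile.

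The result can therefore be taken at face value. Fluconazole removal in this cell is essentially independent of pH from 2 to 9, and acidification offers no useful gain.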